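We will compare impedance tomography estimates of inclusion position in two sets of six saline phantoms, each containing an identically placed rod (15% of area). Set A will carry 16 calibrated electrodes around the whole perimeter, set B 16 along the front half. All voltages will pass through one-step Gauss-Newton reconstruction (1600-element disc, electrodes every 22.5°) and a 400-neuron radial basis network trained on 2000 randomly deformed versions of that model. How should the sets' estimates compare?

The comparison depends on how far each phantom departs from the geometry your solver and network know. For set A, a placement error of a millimetre or two on a tank of, say, 100 mm radius is about one degree, against a spacing of 22.5°. Such errors can disturb a linear reconstruction, but training on deformed models should absorb much of that, and your rod is a large target, with a radius about 0.39 of the tank's.

Set B's electrodes are only 11 to 12° apart, yet the solver spreads them around the whole circle. Even with the array centres aligned, the end electrodes are misplaced by about 80°, or roughly 1.3 tank radii. Electrodes 1 and 16, neighbours in the model, actually face each other across the tank. Deforming a fully encircled disc will not plausibly generate that arrangement, so the network will be working outside its training range, where radial basis responses fall away and the output can drift towards a default image. Calibration and subtraction of a saline reference remove gain errors and offsets, but leave the sensitivity map wrong.

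Half coverage also reduces sensitivity at the back. With a correct model, that would mainly blur a rod this large and worsen its depth estimate, probably a smaller effect than the geometric mismatch.

I would expect set A to locate the rod well, while set B gives distorted, systematically wrong positions, possibly with tight agreement across all six phantoms. Roughly, a front rod 40° off the midline could appear near 80°, and a central rod could be pushed towards the back, although the network makes the exact error unpredictable. A midline rod might keep the right bearing by symmetry. To measure what half coverage itself costs, rebuild set B's forward model with the real electrode positions and retrain its network on that model.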